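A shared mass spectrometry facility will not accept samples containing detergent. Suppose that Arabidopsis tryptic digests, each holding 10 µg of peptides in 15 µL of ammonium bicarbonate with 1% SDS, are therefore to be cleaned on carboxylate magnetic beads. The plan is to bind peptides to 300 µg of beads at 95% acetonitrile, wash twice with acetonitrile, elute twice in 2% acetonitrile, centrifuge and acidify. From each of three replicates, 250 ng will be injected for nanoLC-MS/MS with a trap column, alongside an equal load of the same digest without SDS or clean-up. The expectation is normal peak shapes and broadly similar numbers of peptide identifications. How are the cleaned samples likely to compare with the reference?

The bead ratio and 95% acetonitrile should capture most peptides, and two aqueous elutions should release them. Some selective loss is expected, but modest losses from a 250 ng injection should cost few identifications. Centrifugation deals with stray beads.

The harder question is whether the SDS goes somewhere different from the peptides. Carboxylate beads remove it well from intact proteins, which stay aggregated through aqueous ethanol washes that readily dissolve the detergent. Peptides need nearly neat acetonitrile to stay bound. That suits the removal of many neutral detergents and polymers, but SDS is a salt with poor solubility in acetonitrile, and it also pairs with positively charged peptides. The amounts determine whether either effect matters here. Each sample contains 150 µg of SDS, but binding dilutes it to about 0.05% in roughly 300 µL of solvent that still contains 5% water. Carboxylate surfaces offer the anion little attraction, and whatever stays dissolved leaves with the supernatant and two washes. Moreover, 250 ng is only a fortieth of the 10 µg input, so only about a fortieth of any residue enters each run.

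These considerations favour success, although the actual clearance cannot be calculated from them. It is experimental evidence, so far limited, that shows 1% SDS to be removed adequately from microgram quantities of peptide. Trouble at that concentration tends to arise with inputs of around ten nanograms, a thousand times less than these samples contain. The planned reference, an equal load of the same digest without SDS, would expose any unexpected residue through broadened or shifted peaks.

The cleaned samples are likely to give normal peak shapes and broadly similar identification numbers, with perhaps a modest shortfall from peptides that bind or elute poorly. The clean-up and triplicate comparison should proceed as described.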